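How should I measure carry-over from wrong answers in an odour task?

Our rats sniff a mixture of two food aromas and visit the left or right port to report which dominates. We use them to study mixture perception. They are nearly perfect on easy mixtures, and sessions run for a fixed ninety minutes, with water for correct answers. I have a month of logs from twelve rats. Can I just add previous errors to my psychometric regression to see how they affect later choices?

What catches my eye is near-perfect performance combined with long sessions. Your rats probably make few errors while attending, so even brief periods of visiting one port regardless of odour could account for much of your error data. Those periods can outweigh a real tendency to change ports after failure, giving your coefficient the opposite sign. Make an analysis split by inferred engagement your main one.

1. Build predictors inside each session. W_k is the port chosen k trials earlier (right +1, left −1) if it paid, otherwise zero. E_k is the same for unpaid visits. For each rat, fit logit P(right) = session intercept + mixture terms + Σ(a_k·W_k + b_k·E_k), going back about seven trials. A b_k below zero means changing ports.

2. Inspect the shape. A lingering port preference gives positive b_k of similar height at every lag. It also makes repeating more probable after several errors running than after one, so plot that too.

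3. Fit a GLM-HMM, which lets the rat move among hidden states, each with its own logistic mixture slope and bias. Initialise several times and score one to four states by held-out session likelihood. Left and right port habits may each need a state.

4. Call a state engaged if its curve is steep and easy mixtures are seldom missed. Start by assigning trials with posterior probability over 0.8, then test nearby values.

5. Estimate step 1 again for engaged and disengaged trials, using the predictors already built. Show these with the pooled estimates, between-rat intervals and numbers of errors.

6. Redo step 2 on engaged trials. Then generate artificial rats with state changes and no history dependence, and apply every step to them. This null distribution shows how much switching arises merely from removing repetitive runs.

You can skip splitting if a single state predicts just as well and step 2 finds nothing. Sign reversal rests on evidence from a single task, so let the simulation test it for odours, and never adjust states to obtain it.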